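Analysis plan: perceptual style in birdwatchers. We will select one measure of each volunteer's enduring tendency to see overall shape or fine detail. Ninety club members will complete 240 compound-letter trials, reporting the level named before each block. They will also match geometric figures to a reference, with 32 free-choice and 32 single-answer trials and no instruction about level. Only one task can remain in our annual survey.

Selection will rest on a repeat session one week later, because split-half rankings can point the wrong way. Instructed letter bias is consistent within a sitting yet typically retests around 0.3-0.4. Matching, our provisional choice, may reach 0.7 even for reaction times, although evidence is limited. We will bootstrap volunteers for retest r and split-half h, and estimate stability as r/√(R₁R₂), where each session's R = 2h/(1+h). A low R from 32 trials is too imprecise to cap expectations. If retest reaches or exceeds a low h, we will lengthen that task.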